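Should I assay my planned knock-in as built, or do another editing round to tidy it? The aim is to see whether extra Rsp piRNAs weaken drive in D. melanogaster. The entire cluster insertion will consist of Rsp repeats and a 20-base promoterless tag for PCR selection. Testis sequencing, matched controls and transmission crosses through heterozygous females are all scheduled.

Best answer: Viability differences are the standard objection, but the female crosses let you correct for them.

Leaving a selection aid inside a piRNA cluster does sound like a known trap. A fluorescent marker can conceal an insert's effect on drive even while its small RNAs are overexpressed, perhaps because the marker's strong promoter changes how cluster transcripts are handled. That concern requires an added promoter, however, and your tag is just a primer-binding site. There is no expression cassette to remove.

Assay the line as built. Compare at least ten males per genotype, correct transmission using the female data, and read the result alongside the small RNA levels from those same genotypes.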